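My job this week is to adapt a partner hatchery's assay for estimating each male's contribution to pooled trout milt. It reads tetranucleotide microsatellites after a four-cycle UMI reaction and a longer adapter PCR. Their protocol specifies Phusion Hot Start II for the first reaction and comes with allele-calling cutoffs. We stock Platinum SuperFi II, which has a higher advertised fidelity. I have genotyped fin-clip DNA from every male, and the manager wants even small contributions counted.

Using our stock looks harmless, since both enzymes proofread and have DNA-binding domains. But the error that would imitate a minor male is repeat slippage, and neither feature tells me its rate. My working assumption should be about twice the stutter with SuperFi II, which could make the borrowed cutoffs too low. That estimate may not transfer to trout loci or our lot.

Could I ignore it for only four cycles? No, because the enzyme in that reaction can shift raw stutter more than the adapter enzyme can. Early slips also dominate their UMI families, so I'd expect the ratio to persist after consensus.

I'll order Phusion and tag individual fin-clip DNAs with both enzymes, followed by identical adapter reactions. After checking on-target yield, I'll tabulate n−1, n+1 and remaining errors per locus, each over total assigned reads. I'll recalculate using consensus families with a three-read minimum. The enzyme with less stutter and adequate yield gets the job. I'll derive our own cutoffs from it and recheck them with each new lot.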